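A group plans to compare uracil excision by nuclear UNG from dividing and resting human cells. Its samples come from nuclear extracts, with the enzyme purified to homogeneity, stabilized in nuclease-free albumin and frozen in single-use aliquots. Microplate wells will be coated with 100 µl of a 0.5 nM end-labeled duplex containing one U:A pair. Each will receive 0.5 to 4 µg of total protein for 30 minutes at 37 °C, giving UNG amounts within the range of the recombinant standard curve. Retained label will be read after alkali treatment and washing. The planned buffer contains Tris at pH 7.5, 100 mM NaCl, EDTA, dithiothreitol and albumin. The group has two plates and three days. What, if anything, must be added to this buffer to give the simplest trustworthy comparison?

My first question is whether the chemistry lacks anything. UNG hydrolyzes the bond between uracil and its sugar without a metal or ATP, so it works in EDTA. It leaves an abasic site, which the alkali then cleaves, so neither magnesium nor an AP endonuclease is needed to release the label.

The protein load gives me more pause. Each well receives at most 100 µl × 0.5 nM = 50 fmol of duplex. With micrograms of crude nuclear extract, DNA-binding proteins could cover so little substrate, and adding more extract might actually reduce excision. That would argue for carrier DNA. But this enzyme has been purified to homogeneity, and the accompanying protein is albumin, which should not appreciably mask DNA. Carrier would have no competing proteins to soak up and could instead divert UNG from its target.

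Could label disappear for some other reason? Purification removes nucleases and other uracil glycosylases such as SMUG1, the albumin is nuclease-free, and EDTA suppresses metal-dependent nucleases anyway. I therefore don't need an inhibitor to establish which enzyme is responsible.

Micrograms of pure UNG would exhaust the substrate and make both samples look alike, but the stated UNG amounts fall within the recombinant standard curve, and the dose series will reveal any plateau. Loss of dilute enzyme to plastic or oxidation is addressed by albumin and dithiothreitol, while single-use aliquots avoid repeated thawing.

I also wonder about partners and modifications, since nuclear UNG interacts with RPA and PCNA and is phosphorylated during the cell cycle. Neither partner is required to excise uracil from a U:A pair, and adding them would change what is being compared. Phosphatase or protease inhibitors would have nothing to act on in a homogeneous preparation. The pH and salt are both compatible with activity.

I would add nothing and run the planned buffer, and I am confident it will support dose-dependent loss of label with both preparations. My one precaution is to express activity per amount of UNG, because total protein here mostly measures the added albumin.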